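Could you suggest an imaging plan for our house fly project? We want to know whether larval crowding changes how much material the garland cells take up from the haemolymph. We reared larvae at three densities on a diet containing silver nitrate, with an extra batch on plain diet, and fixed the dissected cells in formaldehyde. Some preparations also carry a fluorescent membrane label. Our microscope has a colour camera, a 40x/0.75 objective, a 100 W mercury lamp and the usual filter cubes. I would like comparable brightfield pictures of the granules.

Plan to give every cell cluster an equal dose of UV before photographing it. In fixed Drosophila garland cells, silver inclusions can be yellowish and easily missed, so direct photography can understate uptake. Brief UV turns them permanently brown, probably by forming metallic silver. House fly cells need their own test.

1. Warm up the mercury lamp. Choose one objective, attenuation and fluorescence field diaphragm setting for the whole project.
2. Photograph a spare silver-fed control in brightfield before UV and after cumulative exposures of 5, 10, 20 and 40 seconds through the DAPI cube. Adopt the shortest time beyond which darkening stops. About 10 seconds works in Drosophila, though it is not a proven optimum. If your granules start out dark, expect little benefit.
3. Give that dose to cells from the plain diet. They should show no brown granules.
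4. Fix the camera settings using a silver-fed control that has already been developed.
5. Locate and focus each experimental cluster in brightfield. Hunting under DAPI illumination would dose the cells unevenly.
6. Record the membrane label first, with equal exposures, because UV may bleach it.
7. Select the DAPI cube, open the shutter for your chosen time and close it. Do this for every cluster at every density, even those that look empty, and avoid overlapping the exposed fields.
8. Return to brightfield, photograph several focal planes and merge them by focus stacking, since granules lie at different depths.

Equal dosing matters most, because colour reflects light history as well as silver. Compare the granules qualitatively, as darkness has not been shown to be proportional to silver content. If one group still lacks granules, a short fluorescent dextran pulse on fresh, living cells will help separate poor uptake from poor delivery to lysosomes.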